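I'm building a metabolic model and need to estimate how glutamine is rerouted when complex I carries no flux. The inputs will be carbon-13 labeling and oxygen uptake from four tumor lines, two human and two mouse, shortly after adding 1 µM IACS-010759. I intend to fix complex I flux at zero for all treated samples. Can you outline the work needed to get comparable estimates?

Establish that zero first. A dose that fully blocks one line can leave another respiring, and your model would force that leftover flux into other reactions. For this drug, acute requirements can differ roughly fivefold.

In each line, measure FCCP-stimulated oxygen uptake across doses spanning 1 µM, and pick the smallest that eliminates it. Then check that this dose slows parental growth while leaving isogenic complex I knockouts unaffected. That matters more than how large the number looks. Switch dose or drug if knockouts suffer, and run the tracer only at doses passing both checks.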